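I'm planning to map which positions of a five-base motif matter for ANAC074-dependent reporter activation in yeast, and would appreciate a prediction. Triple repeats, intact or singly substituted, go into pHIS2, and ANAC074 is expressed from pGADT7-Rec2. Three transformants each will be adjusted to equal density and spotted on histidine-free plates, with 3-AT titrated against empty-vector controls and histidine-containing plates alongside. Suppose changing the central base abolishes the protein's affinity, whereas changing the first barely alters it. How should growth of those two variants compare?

The first-base variant should grow about as well as the intact motif on histidine-free plates with 3-AT, while the central-base variant should grow poorly or not at all, like its empty-vector control. Both should grow normally when histidine is supplied.

ANAC074 is made as a fusion to the GAL4 activation domain, so it switches on HIS3 when it occupies the repeats. With the first base changed, occupancy is nearly normal and the cells make enough His3 to overcome competitive inhibition by 3-AT. With the central base changed in all three copies, there is no recruitment, and only basal HIS3 expression remains.

A substitution could alter that basal expression, for instance by creating a site for a yeast activator. However, this would also appear with the same reporter and empty prey vector, so your titration covers it. Read each variant against its own control, at a 3-AT concentration that suppresses that control.

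After roughly three to five days at 30 °C, expect solid spots for the intact and first-base reporters and at most a faint film for the central-base reporter, consistently across the three transformants. Without 3-AT, leaky expression may let all of them grow, and at the highest concentrations the first-base variant may weaken slightly before the intact one. That pattern identifies the central base as essential and the first position as tolerant of the substitution you made.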